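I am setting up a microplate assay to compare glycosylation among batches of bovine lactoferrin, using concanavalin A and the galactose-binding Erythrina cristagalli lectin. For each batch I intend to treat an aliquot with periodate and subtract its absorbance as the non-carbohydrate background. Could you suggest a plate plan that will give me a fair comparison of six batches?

Drop the subtraction, because oxidized lactoferrin is a chemically modified ligand that still carries sugar. On some plate-bound mollusk hemocyanins, periodate raises binding of macrophage galactose-type lectin while lowering mannose receptor binding. That does not establish a direction for lactoferrin or your plant lectins, so assume neither loss nor gain.

A PNGase F digest, although not sugar-free either, lets you recognize effects specific to periodate. For each batch, coat equal concentrations of native, oxidized and digested lactoferrin, and probe each with both lectins. Compare batches on their native signals, with both treated readings reported alongside.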